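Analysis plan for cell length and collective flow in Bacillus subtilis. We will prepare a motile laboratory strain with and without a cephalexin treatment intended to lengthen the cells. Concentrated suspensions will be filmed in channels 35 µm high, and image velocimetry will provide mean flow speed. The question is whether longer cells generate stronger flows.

A quick comparison could credit length with an effect of clumping. Cephalexin can markedly increase clumping in E. coli W3110. In its Δflu mutant, doubling length weakens collective motion at this channel height. Neither finding is established for Bacillus, so we will assume no direction and check dispersal directly.

Identically washed samples, matched at our highest volume fraction, will be inspected throughout the filming period for lasting clusters, however well cells swim. If either clumps, we will try debris removal or drug-free elongation and reinspect. Only dispersed pairs at equal volume fraction will enter the analysis.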